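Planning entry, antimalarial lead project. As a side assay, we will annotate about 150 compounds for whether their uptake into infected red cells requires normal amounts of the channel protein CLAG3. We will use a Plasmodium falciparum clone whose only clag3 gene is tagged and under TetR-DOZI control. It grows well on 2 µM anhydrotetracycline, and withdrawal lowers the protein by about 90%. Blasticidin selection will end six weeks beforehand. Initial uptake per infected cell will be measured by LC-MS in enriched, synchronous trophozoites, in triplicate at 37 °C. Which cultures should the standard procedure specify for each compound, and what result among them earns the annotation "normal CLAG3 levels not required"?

The usual knockdown experiment compares one clone with and without anhydrotetracycline. Its attraction is that the genetic background is identical. It supports a statement about normal protein levels when the induced culture actually has normal levels and normal function, so that is the assumption to examine.

Some other worries can be set aside. The remaining tenth of the protein might support considerable transport, but your annotation only says that normal amounts are unnecessary. It does not claim independence from CLAG3 or the channel. A compound that simply diffuses in would also deserve that label. There is no second clag3 gene to switch on. Blasticidin can select for reduced channel activity, but six weeks without it lessens that concern, and synchronous trophozoites with initial rates limit the effects of stage and intracellular accumulation.

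The induced culture is less secure. Its gene carries a tag and an altered untranslated region containing aptamers, and anhydrotetracycline need not restore native expression. The 90% reduction is measured from that unknown starting point. Good growth does not settle the matter, because parasites in rich medium tolerate considerably reduced channel activity.

Suppose a compound enters the unmodified parent at 100 units, but the induced clone at 40 and the depleted clone at 35, because both are already near a floor set by other routes. The two-culture comparison would say normal levels are unnecessary, although most uptake had been lost. Replication would only make that mistake more precise. Including the parent supplies the missing reference, and would also expose any lingering transport defect from selection.

Specify three cultures per compound: the unmodified parent, the clone on anhydrotetracycline, and the clone after withdrawal. Award the annotation only when uptake in both clone cultures matches the parent, with confidence intervals inside a preset margin such as 25%. Agreement between the clone cultures alone is insufficient. Subnormal CLAG3 in the induced clone is an unproven risk, but I am confident it justifies the third culture.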